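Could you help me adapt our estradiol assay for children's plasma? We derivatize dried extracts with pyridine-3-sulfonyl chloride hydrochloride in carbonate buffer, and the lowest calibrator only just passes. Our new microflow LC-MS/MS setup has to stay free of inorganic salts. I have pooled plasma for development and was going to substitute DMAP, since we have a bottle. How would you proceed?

Replace the carbonate with quinuclidine free base in acetonitrile. It should maintain your yield, whereas DMAP would leave under half, or about two-thirds in a dansylation. DMAP's usefulness with the aryl fluoride MPDNP-F does not carry over to your reagent.

Add enough quinuclidine for the HCl released, plus one equivalent for your hydrochloride. Treat 60 °C for 15 minutes as a starting point to optimize. Because support for this swap is limited, prepare equally spiked pool extracts with quinuclidine and carbonate, desalt both alike, and confirm that their uncorrected product areas agree.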